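A slow spin of worms ground up without detergent leaves a small pellet, usually discarded as debris. It holds membranes and their proteins. If a mutation sends more of one protein into that pellet, a blot of the liquid suggests that the mutant has less, although the protein has only moved.

Any preparation that selects molecules by what they are attached to can make a change of attachment look like a change of amount. Keep that in mind when planning a submission like this one.

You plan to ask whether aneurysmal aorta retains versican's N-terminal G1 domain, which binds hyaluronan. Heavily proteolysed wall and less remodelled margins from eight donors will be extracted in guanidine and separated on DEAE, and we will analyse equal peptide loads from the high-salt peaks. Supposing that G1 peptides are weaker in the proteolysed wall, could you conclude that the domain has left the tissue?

That would be a claim about the whole wall drawn from one selected fraction, so anything that changed fractions would count as lost. Where the spin selects by membrane attachment, DEAE selects by negatively charged glycosaminoglycan chains. Proteases cut G1 free of those chains, and the early eluate, like the worm pellet, carries it away. A wall full of cleaved G1 could therefore appear depleted.

In aneurysmal aorta, this loss outweighs the roughly threefold enrichment of proteoglycans. Expect versican and aggrecan G1 peptides to be weaker in the high-salt peak than in the extract you started with. Please reserve unfractionated extract from every specimen and submit that for total extractable G1. Keep the early peak too, at roughly 250–600 mM NaCl, and immunoblot for versikine, the cleaved versican G1 fragment. It should favour the extract and early peak, while large versican species should favour the high-salt peak.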